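A single test condition flatters whatever happens to work well in it. Soil bacteria screened for iron-binding compounds on succinate alone can be scored as nonproducers, although some make plenty on glucose. Because strains prefer different foods, success with one says little about whether the medium suits the next.

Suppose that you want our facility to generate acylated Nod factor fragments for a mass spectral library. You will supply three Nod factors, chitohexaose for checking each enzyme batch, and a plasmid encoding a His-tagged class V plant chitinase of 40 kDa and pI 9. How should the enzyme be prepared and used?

Your substrates correspond to the strains, and our protocol to the medium. With routine pH 8 extraction and digestion at pH 5, a batch could pass its chitohexaose check yet yield no fragments, leading you to abandon a useful enzyme.

We recommend conditions that reveal Nod factor cleavage in one such chitinase, possibly through better stability or assay pH. Request cold extraction and elution at pH 7.5, followed immediately by an equal volume of glycerol and neutralisation to pH 7.0. Collect the enzyme fresh. Strong dilution deals with the imidazole, so omit dialysis. Before rejecting the enzyme, try 0.25 µg/mL with 60 µM Nod factor in pH 7.0 phosphate for 12 hours at 37 °C.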